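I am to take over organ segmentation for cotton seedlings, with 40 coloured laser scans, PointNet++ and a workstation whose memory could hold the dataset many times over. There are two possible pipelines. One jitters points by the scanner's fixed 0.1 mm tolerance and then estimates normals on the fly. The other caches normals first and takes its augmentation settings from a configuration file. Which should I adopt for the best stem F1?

The obvious objection to caching is memory, and I have plenty. The real difference is that one design ties training variation to measurement precision, although examples are scarce. With so little variety, a learner can probably get by on remembered locations, and forcing it off them helps only if other clues survive.

At 0.1 mm, my forty seedlings would hardly change, so I could be stuck with needlessly poor stems. Even if I raised that constant, the first pipeline would scramble the normals too.

I'll take the second and use its freedom. Tomato segmentation with intact colour and normals can improve by about 15 points of stem F1 under jitter of 4-11% of height, which destroys organ outlines, while scanner-level jitter does little. Cotton is unproven, so I'll keep zero as a control beside σ = 0.02, 0.04, 0.08 and 0.12 at unit height. The Gaussian noise will be unclipped, redrawn at each load and confined to training coordinates. I'll average seeds and settle where validation stem F1 flattens, going beyond 0.12 if necessary.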